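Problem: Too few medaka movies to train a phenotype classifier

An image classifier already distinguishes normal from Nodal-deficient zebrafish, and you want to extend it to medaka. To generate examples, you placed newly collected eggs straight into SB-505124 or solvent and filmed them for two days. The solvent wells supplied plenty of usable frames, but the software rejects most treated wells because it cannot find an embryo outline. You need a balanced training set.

Likely cause: The drug went in too early. Zebrafish tolerate treatment during cleavage, but medaka dosed before the blastula stage are reported to fall apart. Inspect the rejected movies for this. Relaxing the filter or oversampling those wells could teach the classifier to label debris as Nodal deficiency.

Remedy: Make the treated set again. Keep eggs, with chorions on, in drug-free medium at 28 °C until they are visibly blastulae, about 6–8 hours after fertilization. Before gastrulation begins, bring SB-505124 to 7.5 µM, which takes 1.5 µL of 10 mM stock per 2 mL. Leave it in and photograph these embryos and solvent-treated siblings every 5 minutes from about 8 to 45 hours.

Assign labels from late segmentation onward, when defects become easier to see. Accept intact embryos with missing somites and severe central nervous system defects, many of which will be cyclopic. Give disintegrated embryos their own label.

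These conditions come from a single strain, so confirm survival and phenotype on one plate before scaling up.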